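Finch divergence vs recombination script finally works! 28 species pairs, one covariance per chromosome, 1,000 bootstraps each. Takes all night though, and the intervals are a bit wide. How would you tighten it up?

I'd fix the speed by computing everything once. Save a table of divergence per window for all 28 pairs alongside recombination, then bootstrap from that without touching the genotypes again. Better still, store the count and the sums of x, y and xy for each block, so every replicate is just a weighted sum. That should take seconds to minutes. Profile one chromosome first to confirm where the night goes.

More replicates won't narrow the intervals, because their width reflects how much independent genome you have. Keep 1,000 for final results and use 100 while developing. The real gain comes from pooling: center both variables within chromosomes and combine the covariances, weighted by window count. I'd summarize microchromosomes separately, since they have few windows and much higher recombination. Dropping or downweighting windows with few callable sites can also help.

Before pooling, rerun each large chromosome on its middle half, since highly recombining, fast-diverging ends can mask a negative interior covariance. That may not hold in finches, so check, and report both if they differ.

Make sure you resample contiguous blocks longer than the autocorrelation. Try 1, 2 and 5 Mb on the large chromosomes and use the size where the standard error levels off. If you currently resample single windows, the honest intervals may be wider.

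Finally, use the same resampled blocks for all pairs. They share branches and much of their noise, so differences between pairs, or a trend with split time, calculated within each replicate can be much tighter than the individual intervals suggest.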